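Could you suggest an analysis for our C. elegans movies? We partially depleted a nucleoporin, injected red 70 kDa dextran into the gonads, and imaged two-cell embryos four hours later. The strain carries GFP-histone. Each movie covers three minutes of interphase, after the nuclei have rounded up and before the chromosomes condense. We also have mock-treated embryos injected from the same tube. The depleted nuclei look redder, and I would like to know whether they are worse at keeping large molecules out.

Your dextran is suitable, and the ordinary nuclear-to-cytoplasmic ratio will answer the question.

Dextran becomes misleading in these embryos after nuclear envelope breakdown, when it accumulates in the spindle region. Anyone using it as a passive baseline at that stage would underestimate protein enrichment and should try polyethylene glycol instead. Your movies end before chromosome condensation, so they contain neither mitotic breakdown nor a spindle. You can proceed with the data you have.

1. Match the groups by cell identity and time since division, so that differences in nuclear age do not masquerade as an effect of depletion.
2. Subtract background, measured in uninjected embryos at the same settings. Discard recordings with saturated pixels in the regions you need.
3. Outline each nucleus in its central plane using the histone channel. Shrink the outline slightly to limit blur from the bright cytoplasm.
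4. Place a cytoplasmic region in the same cell and plane, away from the cell edge.
5. Calculate R = mean nuclear intensity / mean cytoplasmic intensity for every frame. This ratio cancels differences in how much dextran each embryo received.
6. Confirm that mock-treated nuclei stay dark. If they do not, check the stock for free dye or small fragments.
7. Average R over the same interval for each embryo, then compare the groups. Show individual embryos and give the difference with a confidence interval, accounting for embryos that share a mother. Frames are not independent replicates.
8. Compare nuclear diameters too. Depletion can make nuclei smaller, and small nuclei pick up more light from their surroundings. If sizes differ, repeat the comparison among nuclei of similar size.

If R remains higher after depletion, you can conclude that those nuclei exclude this dextran less effectively. The ratio alone will not distinguish leaky pores from an incompletely sealed envelope.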